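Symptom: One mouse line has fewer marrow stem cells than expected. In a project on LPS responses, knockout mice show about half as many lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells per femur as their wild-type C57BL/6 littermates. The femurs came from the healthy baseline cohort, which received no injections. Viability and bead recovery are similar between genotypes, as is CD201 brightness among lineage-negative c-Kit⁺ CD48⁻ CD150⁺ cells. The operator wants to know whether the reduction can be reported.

The usual approach is to read fewer CD201-gated cells as fewer stem cells, which fails when a challenge has dimmed the marker. Four hours after LPS, CD201 drops steeply even though lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers appear to be maintained. Such samples need that conventional gate, with CD201 as a separate measurement. G-CSF and fungal infection also reduce CD201.

These femurs, however, came from healthy, uninjected animals, and both genotypes stain equally brightly. There was no challenge to suppress the marker, so keep the existing gate and proceed normally.

1. Apply the same boundaries to both genotypes, with a fluorescence-minus-one control for CD201.
2. Divide gated events by bead events, multiply by beads added, and divide by the share of the femur's marrow stained.
3. Compare genotypes with each mouse as one replicate, and give a confidence interval.

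Report the difference as a lower baseline number of phenotypic stem cells in the knockout, stating the markers used. As with any surface marker count, conclusions about repopulating ability require a transplant assay.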